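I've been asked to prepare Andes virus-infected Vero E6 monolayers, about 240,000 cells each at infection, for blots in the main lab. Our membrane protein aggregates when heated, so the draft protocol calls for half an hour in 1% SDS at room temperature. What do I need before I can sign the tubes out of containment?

I can't trust that SDS step. These monolayers can stay infectious after it, even if it passes on free virus. I'll start with 100 µl of 0.5% NP-40 substitute per drained well for 30 minutes at room temperature, which is milder yet leaves no detectable virus.

My exact protocol still needs validating. I'll treat my heaviest infection in triplicate, remove the detergent, culture what remains and passage the negatives. PBS-treated infected cells and virus-spiked, processed uninfected lysate must both grow virus, and no treated replicate may. Until that passes and biosafety approves, the tubes stay inside.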